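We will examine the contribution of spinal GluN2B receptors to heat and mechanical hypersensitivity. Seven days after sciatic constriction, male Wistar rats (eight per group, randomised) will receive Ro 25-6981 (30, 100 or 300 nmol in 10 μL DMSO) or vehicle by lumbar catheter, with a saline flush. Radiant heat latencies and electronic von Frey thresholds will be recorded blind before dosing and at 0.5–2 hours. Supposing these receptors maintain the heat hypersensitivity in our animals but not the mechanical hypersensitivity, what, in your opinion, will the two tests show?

If this experiment misled despite a well-behaved vehicle group, the most obvious hidden step would be the withdrawal itself. Both tests require movement, and vehicle cannot reveal drug-induced weakness or sedation. To create a false heat effect, impairment would have to delay withdrawal by seconds, and weakness of that size should also raise electronic von Frey thresholds, since force keeps increasing until the paw lifts. GluN2B-selective antagonists generally spare movement better than nonselective NMDA blockers, and even 300 nmol is only roughly 0.3–0.5 mg/kg if it all escaped into the circulation. Sedation is therefore unlikely. Local weakness is conceivable at the top dose, but would show as raised readings in both tests and in the uninjured paw.

A second route to a wrong answer is the solvent. Neat DMSO can irritate the cord or depress conduction, and an effect shared by every group could compress the differences between them. However, it would have to move readings a good way towards normal to hide the drug's action. The flush and cerebrospinal fluid dilute it, and comparison with the predose readings would expose any such shift, so it is unlikely to mislead unnoticed.

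Under the stated supposition, the two tests should separate. Ro 25-6981 should lengthen the injured paw's shortened heat latency towards normal, relative to vehicle and broadly in proportion to dose, probably most clearly at 30–60 minutes and fading towards two hours. Von Frey thresholds should remain low, close to their predose and vehicle values. That unchanged mechanical response would itself argue that the rats can still withdraw normally, while the heat effect would show that active drug reached its target.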